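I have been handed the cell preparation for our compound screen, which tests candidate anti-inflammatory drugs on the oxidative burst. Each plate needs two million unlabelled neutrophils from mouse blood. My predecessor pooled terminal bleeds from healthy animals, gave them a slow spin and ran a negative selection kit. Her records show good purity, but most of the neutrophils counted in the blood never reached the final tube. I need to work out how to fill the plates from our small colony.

What catches my eye is that this is mouse blood going through negative selection. Mouse neutrophils often have platelets stuck to them, so the kit probably pulls them out with the unwanted cells. Her slow spin would have cleared only loose platelets. I could raise counts with AMD3100, but I would be screening a different population and still losing cells.

I will first stain blood for CD41 on Ly6G-positive cells. If aggregates are common, I will seek approval to remove platelets in the donors. My starting point is anti-GPIbα at about 2 µg/g intravenously, several hours to a day before bleeding, alongside isotype controls. The mice will need gentle handling, and I want platelet counts down by more than 90%, judged by CD41.

I might get two to three times the cells, but the evidence is slim and our kit may behave differently. I will therefore divide purified neutrophils by starting neutrophils in both groups. I will switch only if that fraction rises while purity, viability, CD62L, CD11b and the burst itself hold steady.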